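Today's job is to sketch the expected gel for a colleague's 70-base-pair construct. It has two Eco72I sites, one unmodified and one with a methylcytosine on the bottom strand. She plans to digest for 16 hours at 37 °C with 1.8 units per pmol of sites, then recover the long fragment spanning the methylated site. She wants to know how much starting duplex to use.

My instinct is to draw one cut, since the methyl adjoins the scissile bond and the enzyme excess seems modest. Neither justifies that. At this dose, unmethylated sites cut completely and fully methylated sites resist, but sites methylated on either strand alone are roughly half cut. I'll draw the two extra bands and provisionally double her input.

That estimate is thinly supported, so first I'll digest test duplexes with her flanks in all four methylation states. If a fraction h of the bottom-methylated duplex is cut, I'll divide her required yield by 1 − h.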